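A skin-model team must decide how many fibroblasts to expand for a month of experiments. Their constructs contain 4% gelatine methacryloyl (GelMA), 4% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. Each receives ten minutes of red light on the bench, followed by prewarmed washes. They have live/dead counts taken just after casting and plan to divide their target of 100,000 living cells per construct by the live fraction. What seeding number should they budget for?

Move curing and washing to about 4 °C, and base the budget on new counts.

**1. Why not simply add cells to cover the losses?**

Much of the loss is probably avoidable. When ten minutes of light has set a construct, the bulk of its DMA may not yet have reacted. Its toxicity climbs steeply with temperature, so even an immediate warm wash leaves cells vulnerable while it diffuses away. Some injured cells die later, which also makes the existing counts too optimistic.

**2. How should the new constructs be made?**

Cut DMA to around 2% or below. Refrigerate the moulds and medium, and house the lamp at 4 °C. Dissolve GelMA with warmth, then cool the ink until it is only just pipettable, having rehearsed this without cells. Mix in a fresh harvest and cast without delay.

Begin with a ten-minute cure at 4 °C, using 625 nm light at about 44 mW/cm². Test a cell-free construct for an hour at 37 °C, and increase the exposure if it melts. Soak each 50 µL construct in about 3 mL of medium at 4 °C for ten minutes, once or twice. Thicker pieces may take longer. Exchange the medium again before any warming.

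**3. What must be checked before fixing the number?**

Follow live counts and cell spreading on days 0, 1 and 7, with bench-processed constructs of the same recipe for reference. Viability may sag to roughly two-thirds before recovering. Estimate seeding as pilot cells seeded × 100,000 ÷ live cells per construct on the day of use, then confirm it at that density.

Time the chilling identically in every batch and measure stiffness under both procedures, since precooling makes some GelMA networks firmer. Check the cells' cold tolerance too. Protection is known only for a single fibroblast line and chemistry, and how much the cold washes contribute is uncertain.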